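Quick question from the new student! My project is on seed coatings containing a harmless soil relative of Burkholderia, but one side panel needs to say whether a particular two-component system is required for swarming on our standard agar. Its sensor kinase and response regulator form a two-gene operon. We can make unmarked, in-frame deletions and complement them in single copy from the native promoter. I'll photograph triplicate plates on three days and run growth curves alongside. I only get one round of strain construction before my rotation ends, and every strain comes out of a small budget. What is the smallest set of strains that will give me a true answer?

Your photographs will record how far each strain spreads, and you want to know whether that spreading needs this signalling system. So start by asking which deletion really switches the system off.

Deleting only the kinase might not, because a response regulator can sometimes receive phosphate from another kinase or from acetyl phosphate. Deleting only the regulator usually removes the output, but leaves a kinase that might act through another partner. Since the genes sit together, removing both takes just one construction and tests the system as a whole. You won't learn what each protein contributes separately, but your panel doesn't ask that.

Next, could swarming disappear for some reason other than losing those genes? An unmarked, in-frame deletion is unlikely to disturb the neighbours. A stray mutation picked up during construction could affect motility, and that is why a complemented strain earns its cost. Putting the operon back in single copy under its own promoter should restore swarming without overexpression. With only one round available, you need to build that strain before knowing the result.

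Finally, a smaller swarm could simply reflect slower growth, which your growth curves will help you recognise. Swarming also varies with plate moisture, but comparing the strains side by side in triplicate on three days covers that. A mutant with defective flagella would still count, since you are asking whether the system is required, whatever the mechanism.

Use three strains: the wild type, one unmarked in-frame deletion of both genes, and that deletion complemented with the whole operon in single copy from its native promoter. That means building two. Run the plates and growth curves as you planned. I am confident this set is enough to test the requirement on your standard agar.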